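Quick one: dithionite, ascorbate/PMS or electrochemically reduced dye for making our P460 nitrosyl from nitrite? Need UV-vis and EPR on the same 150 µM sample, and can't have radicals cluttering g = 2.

Use dithionite, in small excess. P460 hemes have low potentials, so ascorbate/PMS may leave conversion incomplete, and it can give both ascorbyl and PMS radicals. Reduced viologens are strong enough but are radicals themselves. Dithionite can leave a sharp line near g = 2.005, but that is easily removed.

Working anaerobically at pH 7 to 8, make a fresh stock and check it at 315 nm (about 8,000 per molar per cm). Titrate the protein until just reduced, add about 1 mM nitrite, then add dithionite in 100 to 150 µM steps until the spectrum stops changing. Allow several minutes between additions, since nitrite reacts slowly and excess reductant can destroy the nitrosyl. Finish with an anaerobic spin desalting column, starting slightly above 150 µM to cover losses.

Read about 300 µL in a sealed 1 or 2 mm cuvette, then transfer and freeze immediately. Keep that delay consistent, because cytochrome P460 nitrosyls can convert from six- to five-coordinate on standing. A protein-free blank will reveal any reagent signal.

If conversion is poor, add a few equivalents of NO from PROLI or DEA NONOate to reduced, desalted protein, which is the cleanest route when nitrite needn't be the source. If the nitrosyl forms but fades anaerobically, it may be losing NO with no reductant left to replace it, so try about 30 equivalents of DEA NONOate after desalting, sealed, to drive rebinding. Check an aliquot optically first, since excess NO may react further with P460. The electrochemically reduced dye is only worth the trouble if you need a defined potential.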